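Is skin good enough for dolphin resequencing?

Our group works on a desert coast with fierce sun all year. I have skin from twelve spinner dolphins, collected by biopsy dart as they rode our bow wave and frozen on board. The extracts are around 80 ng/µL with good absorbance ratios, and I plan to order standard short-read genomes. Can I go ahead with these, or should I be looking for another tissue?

Go ahead with the skin. The case for switching to frozen deep muscle arises with mummified carcasses, whose dead, weathered skin can yield abundant DNA in short pieces. Your biopsies came from swimming animals and went straight into a freezer, so they never dried out and degraded on a beach.

Just do the usual quality check before shipping. Run an aliquot on a gel or an automated electrophoresis instrument and compare it with your facility's integrity requirement. Reports on tissue choice are mixed, and 80 ng/µL says little about length.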